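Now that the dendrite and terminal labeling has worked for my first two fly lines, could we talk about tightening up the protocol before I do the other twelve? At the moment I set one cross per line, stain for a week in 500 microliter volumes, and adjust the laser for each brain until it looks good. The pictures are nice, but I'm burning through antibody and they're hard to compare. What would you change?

First, stop adjusting the laser for each brain. Set each channel just below saturation on a bright sample, then hold power, gain, pinhole, zoom and step size constant. If lines differ greatly, keep one setting per line and compare each marker's distribution between compartments. Include one of your successful lines in every batch as a reference. Also run your reporter without Gal4 at matching settings, and count only signal clearly above that background, since DenMark, Syt-eGFP stocks may give stray green in the subesophageal zone.

For antibody, try 100 to 200 microliters in small sealed tubes, with five to ten brains each, at the same dilution and with gentle mixing. Two nights in primary and two in secondary is usually enough. Test that once beside your current protocol.

Finally, set two crosses per line so a failed vial doesn't cost a fortnight, and run four lines per batch with matched age, sex, temperature and fixation time.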